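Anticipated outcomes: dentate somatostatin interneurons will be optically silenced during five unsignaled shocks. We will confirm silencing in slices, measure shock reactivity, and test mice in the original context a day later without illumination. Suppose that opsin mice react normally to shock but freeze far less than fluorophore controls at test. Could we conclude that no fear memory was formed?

The proposed inference treats the intervention purely as an obstacle to learning, yet it is also part of the experience being learned. Any part of that experience may end up being needed to call it back. Silencing probably helps a disinhibited set of principal cells into the memory, and the context may later be a poor trigger for them. An inaccessible memory and a missing one would both give your anticipated result.

That result therefore would not establish failed formation. Repeating the silencing can elicit the fear, although reports conflict and you must determine whether it does so here. Add off-on-off sessions of two, three and two minutes, without shock and with the original light settings, in both the original context and a novel one. Counterbalance the contexts, and run your unilluminated test afterward.

A reversible rise in either place, absent from fluorophore controls and from opsin mice shocked without light, would demonstrate stored fear, though not necessarily a memory of the context. A rise confined to the original context would suggest that retrieval needs both place and state. Only poor recall throughout would support impaired formation or consolidation, still without proving it.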